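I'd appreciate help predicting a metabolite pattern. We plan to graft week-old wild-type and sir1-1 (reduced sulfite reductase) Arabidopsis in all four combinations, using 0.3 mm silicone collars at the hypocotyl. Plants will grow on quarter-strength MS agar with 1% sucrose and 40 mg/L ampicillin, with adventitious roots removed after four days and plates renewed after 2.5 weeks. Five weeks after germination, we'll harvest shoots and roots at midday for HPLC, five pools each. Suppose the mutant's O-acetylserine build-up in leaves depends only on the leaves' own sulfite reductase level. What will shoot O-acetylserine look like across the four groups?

Under your assumption, a sir1-1 shoot keeps its bottleneck whichever root feeds it, so O-acetylserine accumulates for lack of sulfide to convert it to cysteine.

The main thing that could blur this is sulfate running out, since starvation raises O-acetylserine in wild-type leaves too. Quarter-strength MS has roughly 0.4 mM sulfate, or 16 μmol in a 40 mL plate, and renewal supplies that again. A 50 mg plant contains roughly 1 μmol of sulfur, so a handful per plate leaves a reasonable margin. Exhaustion would take crowded plates or much larger plants.

Adventitious roots could also regrow after day four and bypass the rootstock. That would weaken a test of root influence, but cannot change the pattern if only the leaf's enzyme level matters.

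You should therefore see two levels, set by shoot genotype. Wild-type shoots will be similarly low on wild-type and sir1-1 roots, while sir1-1 shoots will be similarly high on both, plausibly by a few fold per gram fresh weight. Wild-type roots will not rescue the mutant shoot, and mutant roots will not transmit the build-up.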